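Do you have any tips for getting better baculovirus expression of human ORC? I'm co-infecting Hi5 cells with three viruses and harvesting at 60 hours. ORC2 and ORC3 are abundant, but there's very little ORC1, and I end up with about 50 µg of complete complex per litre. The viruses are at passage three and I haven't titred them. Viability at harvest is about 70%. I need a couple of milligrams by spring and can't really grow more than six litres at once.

I'd suspect the ORC1 virus first. Large inserts can be lost on passaging, and with three untitred viruses many cells may never receive all of them. Remake it from a verified bacmid, use P1 or P2, and titre all three. In 50 ml cultures, start at an MOI of about 2 each and try two and four times more ORC1 virus.

The other likely cause is degradation, since ORC1 has a long disordered N-terminus and 70% viability is lowish. Sample at 40, 48 and 60 hours, aiming for above 80% viability, and blot whole cells, soluble lysate and pellet for ORC1. Little anywhere points to the virus, while fragments or a late decline call for earlier harvest and more protease inhibitors. ORC1 in the pellet calls for about 300 mM KCl and nuclease during extraction.

Put the affinity tag on ORC1 to select against subcomplexes, and keep 1 mM ATP and magnesium in the buffers. ORC6 associates weakly, so add it separately if needed.

Six litres currently gives you 0.3 mg, so a threefold improvement gets you there in two or three runs. I'd start cloning a single biGBac or MultiBac virus now as a fallback. If your experiments allow it, deleting roughly the first 470 residues of ORC1 gives a better-behaved complex.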